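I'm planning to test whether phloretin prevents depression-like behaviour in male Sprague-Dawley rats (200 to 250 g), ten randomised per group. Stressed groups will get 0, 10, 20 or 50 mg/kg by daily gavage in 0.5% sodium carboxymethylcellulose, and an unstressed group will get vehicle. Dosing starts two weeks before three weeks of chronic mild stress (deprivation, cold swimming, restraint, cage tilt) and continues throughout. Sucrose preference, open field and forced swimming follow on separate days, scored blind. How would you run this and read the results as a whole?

Five weeks of daily carboxymethylcellulose gavage makes me wonder whether the baseline could move. But 0.5% is a routine, essentially unabsorbed suspending vehicle, and every group gets it, including the unstressed rats. To mislead you, it would have to interact strongly with stress or phloretin, which is unlikely at this amount. I'd keep your five groups.

I'd match gavage volume and timing, record baseline sucrose preference and weekly weights, and house unstressed rats away from the stressors. Then I'd test in your order, with equal deprivation beforehand, bottle positions swapped and forced swimming last.

For the reading, I'd first compare the two vehicle groups, where successful stress should lower sucrose preference and increase immobility. Next I'd compare each dose with stressed vehicle using ANOVA and Dunnett's test. Preserved preference and reduced immobility, ideally graded with dose and without locomotion exceeding unstressed levels, would support prevention of depression-like behaviour. Reduced immobility alone with open-field hyperactivity would suggest stimulation. If stress works but no dose improves either measure, you have no evidence of protection over this range.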